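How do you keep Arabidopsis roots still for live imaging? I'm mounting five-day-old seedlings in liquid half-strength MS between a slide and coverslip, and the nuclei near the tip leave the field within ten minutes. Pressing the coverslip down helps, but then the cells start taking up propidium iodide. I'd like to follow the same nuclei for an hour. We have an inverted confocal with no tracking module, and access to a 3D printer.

Your roots are most likely growing out of the field. At this age they can advance a few hundred microns an hour, and pressing hard enough to stop them damages cells, hence the propidium iodide uptake. Hold them gently and allow for growth.

Lay a seedling in a coverslip-bottomed dish with a little half-strength MS, and cover the root with a 2 to 3 mm slab of 1% agar in the same medium, leaving the shoot free. Wick away excess liquid, add damp tissue, close the lid and let it settle on the stage for 20 to 30 minutes.

Use a 20x objective at low zoom, with the tip near one edge and 400 µm or so ahead of it. Take a stack every two to three minutes at low power, with spare slices above and below. For higher magnification, use overlapping tiles along the growth path or recentre by hand between stacks. Afterwards, align with Fiji's Correct 3D Drift and follow nuclei with TrackMate.

Check the first run by watching the base of a mature root hair. If that moves too, the whole seedling is sliding, so remove more liquid. If tips wander sideways or out of focus, print a mould to cast shallow grooves, about 200 µm wide, in the slab. A resin printer handles that size best.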